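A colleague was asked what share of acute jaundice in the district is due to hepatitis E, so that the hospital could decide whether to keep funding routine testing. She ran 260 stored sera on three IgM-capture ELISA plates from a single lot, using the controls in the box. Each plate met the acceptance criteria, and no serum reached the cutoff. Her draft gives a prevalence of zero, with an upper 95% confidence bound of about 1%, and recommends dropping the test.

The recommendation has to wait, because nothing shows that these plates could detect a case. Ignoring false positives, apparent prevalence = true prevalence × sensitivity. A dead assay returns zero in any district, and her confidence bound covers only sampling error.

Patient signal requires capture antibody, specific IgM, antigen, biotinylated detection antibody and streptavidin-enzyme. Positive and cutoff controls made of biotinylated IgM skip the antigen and detection antibody, so they pass when either fails. How many kits are built this way is unknown. She should proceed as follows.

1. Mark all 260 results as unverified, and obtain independently confirmed hepatitis E IgM sera.

2. Ask what the supplied controls contain. If the answer is unclear, run them with and without antigen and detection antibody. Signal that survives the omission reveals a bypass.

3. Screen the lot with 8 to 10 known sera covering negative, weak and strong results, ideally beside a working lot. Twofold dilution endpoints can expose smaller losses. Estimating sensitivity takes a larger panel.

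4. Retest the samples with a known negative and a weak but consistent positive serum in every run. This matters most: unless that positive reads positive, the run is rejected, whatever the kit controls show. A strong serum could conceal partial failure. Another validated assay or a reference laboratory would also serve.

5. Chart the weak serum's optical density and ratio to cutoff by run and lot, with limits at the mean plus or minus three standard deviations of repeated good runs.

6. If the lot fails, exchange reagents with a working lot one at a time to see which restores signal, for troubleshooting only. Tell the manufacturer, retest affected samples, and revalidate when components change.

She can then calculate prevalence from verified runs and advise the hospital, remembering that these checks address neither cross-reactions nor blood drawn before IgM appears.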